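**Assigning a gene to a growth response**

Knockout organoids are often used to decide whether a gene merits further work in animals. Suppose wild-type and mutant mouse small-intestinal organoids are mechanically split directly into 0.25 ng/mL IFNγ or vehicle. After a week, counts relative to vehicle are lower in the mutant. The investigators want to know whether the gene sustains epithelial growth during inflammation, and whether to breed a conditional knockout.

The breeding decision depends on whether those ratios describe growth. IFNγ applied just after disruption reduces establishment at a concentration that is tolerated following 90 minutes of recovery. A mutant that tears more easily or heals more slowly could therefore appear to have a defective growth response. Separate vehicle controls for each genotype leave this interaction uncorrected. A week of treatment adds a second ambiguity, since stem cells can decline after five days.

First let both genotypes recover without cytokine for an identical period, preferably 24 hours and never under 90 minutes. Count the established organoids, expose them for four days with a medium change halfway, and restore ordinary medium. Record number and area on day 6, passage equally on day 7, and recount after three days. Calculate treated count divided by vehicle count for each genotype, and compare those ratios.

The timing is thinly documented and may differ in a mutant, so include immediately dosed and matching vehicle wells for both lines. A defect confined to immediate dosing points toward injury sensitivity, while one that persists after adequate recovery supports pursuing the growth hypothesis.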